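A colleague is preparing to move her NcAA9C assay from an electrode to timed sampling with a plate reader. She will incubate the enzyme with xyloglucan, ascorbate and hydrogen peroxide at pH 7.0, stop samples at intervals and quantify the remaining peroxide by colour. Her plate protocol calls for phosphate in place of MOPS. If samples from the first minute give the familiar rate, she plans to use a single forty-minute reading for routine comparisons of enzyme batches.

The weak point is approving the new buffer from the first minute and then measuring at the fortieth. NcAA9C starts at the same rate on abundant xyloglucan in either buffer, but it inactivates sooner in phosphate. This happens in the reaction mixture, so it applies to stopped samples just as it does to an electrode trace. Her late reading risks understating what each batch can do.

Phosphate also slows reduction of the enzyme's copper by ascorbate about tenfold. Early samples miss this because a reduced enzyme performs several cleavages before it needs reducing again. A proper buffer comparison therefore includes anaerobic stopped-flow measurement of reduction and a full progress curve alongside the initial rate.

She can skip that comparison by keeping the incubation in 50 mM MOPS at pH 7.0. She should sample throughout the forty minutes and add fresh enzyme to any reaction that stalls early, where renewed consumption will show inactivation. I recommend adopting the plate reader, retaining MOPS and comparing batches on both their initial slopes and their complete curves.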